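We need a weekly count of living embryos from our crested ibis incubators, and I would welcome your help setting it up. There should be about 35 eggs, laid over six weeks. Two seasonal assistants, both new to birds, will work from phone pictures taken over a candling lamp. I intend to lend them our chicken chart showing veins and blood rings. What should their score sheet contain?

Give the first columns to incubation day and the air-cell boundary, viewed from the blunt end. In crested ibis photographs, a sharp boundary is a strong sign of life, and your chicken chart leaves it out. It sharpens over Days 7–12. Blurring after that favors death or infertility, while earlier blurring does not establish either.

Add a column for the shadow at the pointed end, where uniform darkness with a distinct outline favors life, and another for vessels. These show around Days 13–20 and then regress, so an older egg can be healthy without them. Do not require a blood ring for a death, since informal observation indicates that ibis embryos also die without a distinct one.

Photograph both ends daily in a dark room, using a heat-free lamp and taking under 3 minutes. Score Days 6–24 beside reference pictures, and end routine candling after Day 25.

Beginners get roughly one call in five or six wrong. List suspected losses as pending in the weekly count, and leave them incubating until repeat candling shows halted growth, shifting shadows or fluid entering the air cell on tilting.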